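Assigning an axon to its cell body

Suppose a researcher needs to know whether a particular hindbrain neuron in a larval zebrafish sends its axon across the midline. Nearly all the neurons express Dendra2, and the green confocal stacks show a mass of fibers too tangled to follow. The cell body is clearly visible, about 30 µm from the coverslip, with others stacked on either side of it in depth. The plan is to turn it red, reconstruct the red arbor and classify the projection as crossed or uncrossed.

The classification is trustworthy only if all the red fibers belong to one cell. Conventional 405 nm conversion acts throughout the illumination cone, even when dim, and a neighbor's crossing axon can then be credited to the target.

Primed conversion avoids much of this ambiguity. A blue beam creates a short-lived state of Dendra2, which a red beam converts. With visible red light and a high numerical aperture (NA), an unmodified confocal restricts the reaction to a layer about 4–8 µm thick, comparable to one soma.

Begin with an objective of about NA 1.30, and mount the larva so that the cell is as near the coverslip as practical, ideally 20 µm and preferably no more than 50 µm. These choices matter greatly, since low NA or extra depth can make the layer thicker than the cell. Next, measure the light at the sample, setting 2–4 µW at 473 nm and 1–2 mW at 635 nm. The red should be some 500 times stronger. A near-infrared beam is not a safe substitute, as it may need additional optics.

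Center the focus in the soma and place a circle 4–5 µm wide inside its outline. Scan with both beams at once at top speed, about 2 µs per pixel, for several seconds to a minute. Pause to view the red signal with 559 nm light. Treat a weak signal by extending the scan or returning half an hour later, never by increasing the blue, which bleaches the protein. A weaker red source may take several minutes. Spare larvae will reveal the shortest exposure that the final imaging setup can detect.

Before tracing, examine a z-stack from the side and reject any specimen with a second red soma. The quoted thicknesses derive from gels, and success rates in animals are not established. Finally, wait 2–4 hours for red protein to fill the neurites, check that the cell looks healthy, and follow the axon to the midline.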